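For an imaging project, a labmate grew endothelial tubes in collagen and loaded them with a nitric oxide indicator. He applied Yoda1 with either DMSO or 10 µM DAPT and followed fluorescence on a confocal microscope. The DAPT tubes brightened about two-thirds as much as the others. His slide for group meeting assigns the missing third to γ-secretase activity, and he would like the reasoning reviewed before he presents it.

Nitric oxide production responds to calcium, and 10 µM DAPT can itself trim Yoda1-driven calcium entry by nearly a third. The tubes may simply have received a weaker signal. That estimate is tentative and may not transfer to collagen cultures, so he needs two additions.

The first is calcium imaging of parallel tubes under the same drug schedule, for example with fura-2 on a ratiometric microscope. He should subtract baseline, integrate over a fixed period including the sustained rise, and deduct the matching signal without Yoda1. One minus the ratio of inhibitor area to DMSO area gives the calcium deficit. It cannot serve as a correction factor, because output need not be proportional to calcium.

The second is to repeat both recordings with the ADAM10 inhibitor GI254023X at 5 µM, verifying loss of cleaved Notch1 at 30 minutes. Less nitric oxide with intact calcium would support the cleavage pathway, although naming Notch1 requires knockdown. An effect confined to DAPT would point upstream. For now, his slide should give both explanations.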